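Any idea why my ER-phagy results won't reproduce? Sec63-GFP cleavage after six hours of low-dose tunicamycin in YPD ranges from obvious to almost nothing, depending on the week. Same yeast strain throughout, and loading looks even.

My best bet is that the effective tunicamycin dose varies. At low doses, small differences in stock potency or cell density can turn sustained ER stress into something the cells recover from. Make single-use DMSO aliquots from one lot, check that they are fully dissolved, and titrate once, perhaps at 0.5, 1, 2 and 5 µg/ml. Choose a dose on the response plateau.

Next comes growth state. Six hours in YPD can take a culture from log phase to glucose exhaustion, which changes autophagy independently of the drug. Keep cells in log phase overnight, treat at a fixed OD600 of about 0.2, and record the final OD. Use one batch of YPD, with glucose added after autoclaving.

To separate these, test old and fresh drug at two starting densities on the same day, with DMSO controls. Check HAC1 splicing at one and six hours. If splicing varies with cleavage, the stress is inconsistent. If it holds steady, look at harvest density and medium.

Include a rapamycin control (200 ng/ml), and run an aliquot of one good lysate on every gel, since even loading won't reveal variable transfer of free GFP. Quantify free GFP as a fraction of total GFP. If tunicamycin remains erratic and you don't specifically need ER stress, use rapamycin or nitrogen starvation.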